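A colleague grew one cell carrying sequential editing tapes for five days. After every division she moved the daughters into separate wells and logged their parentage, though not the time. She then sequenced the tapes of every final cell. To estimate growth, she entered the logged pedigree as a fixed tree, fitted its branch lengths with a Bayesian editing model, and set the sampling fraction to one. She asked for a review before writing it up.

Her analysis can stand. Dating a fixed tree is risky when its topology comes from clustering, such as UPGMA. Misplaced cells may then force divisions toward the start and greatly inflate growth, so joint inference of topology and times is preferred. Her topology, however, was recorded as she separated the daughters, leaving no clustering errors for the dates to absorb. Sampling really was complete, too. She should keep the pedigree fixed, hold the origin at five days, and report birth rate minus death rate with its interval.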